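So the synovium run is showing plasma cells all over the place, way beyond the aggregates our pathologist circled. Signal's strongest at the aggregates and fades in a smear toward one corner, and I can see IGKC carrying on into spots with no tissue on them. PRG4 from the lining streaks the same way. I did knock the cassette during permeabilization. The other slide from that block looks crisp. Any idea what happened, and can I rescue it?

The knock most likely sloshed released RNA across the array before it was captured. Two transcripts from different compartments streaking the same way, with IGKC continuing off the tissue, point to fluid movement. Plasma cells look especially widespread because their immunoglobulin transcripts are so abundant.

You can partly rescue it, but I'd use the crisp slide for the main analysis. On the smeared one, try SpotClean with the raw matrix, including the off-tissue spots. It models spread by distance, so a directional streak may survive. Afterward, check that PRG4 returns to the lining and that IGKC no longer trails toward the corner.

Then rerun deconvolution without immunoglobulin genes or JCHAIN, and compare the calls with MZB1, DERL3 and the H&E. Those transcripts will have moved too, but should contribute less background. Some plasma cells outside aggregates are normal in inflamed synovium, and the good slide shows how many to expect.

If the streak persists, mask that area or keep the section for pseudobulk only, and leave it out of neighborhood analyses. Should you need a spatial replicate, recut and use the same permeabilization time, with the cassette somewhere it won't be bumped.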